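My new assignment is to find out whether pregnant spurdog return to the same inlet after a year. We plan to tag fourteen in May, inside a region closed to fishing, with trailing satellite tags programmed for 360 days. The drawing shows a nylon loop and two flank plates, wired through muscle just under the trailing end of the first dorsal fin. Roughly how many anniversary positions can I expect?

Everyone will worry about boats catching the sharks while they are still gathered at the tagging site, but the closure takes care of that.

What bothers me is the combination of a lasting load and a yielding foundation. Anything thin that is pulled against flesh for long enough may ease its way through. The process is slow, so a method can have an excellent record on shorter jobs and still fail on a longer one.

Our wires would sit in just such flesh. This muscle is thin, and although it serves for half-year deployments, wires migrate through it, probably because the tag keeps dragging on them. Shedding comes at roughly six to seven months, which for us means November or December. I should expect few anniversary positions, possibly none. Worse, someone might take winter pop-up locations far from the inlet as a sign that the females don't come back.

I'll redraw the mount further forward, with the front wire crossing the cartilage at the base of the first dorsal spine and only the rear wire in muscle. There is no established depth, so I need a carcass of the right size to learn how to miss the hard spine and the backbone. On deck, I'll feel for the firmer resistance of cartilage as the needle goes across. The evidence is slim, but with that anchor I can reasonably hope for full-year tracks, while allowing for some deaths and silent tags.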